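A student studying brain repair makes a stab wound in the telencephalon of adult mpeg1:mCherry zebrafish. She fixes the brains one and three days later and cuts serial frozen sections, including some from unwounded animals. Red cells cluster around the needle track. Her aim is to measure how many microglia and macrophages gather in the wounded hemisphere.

**1. What should she count?**

She should stain for L-plastin and count all positive cells with an intact nucleus, whatever their mCherry signal. In acutely lesioned retina, the reporter misses many apparent macrophages. A wound that draws in leukocytes could cause the same undercount in brain, and accepting only double-labelled cells would preserve it.

**2. Would complete marker overlap in unwounded brains justify using red cells alone?**

It would not, because healthy retina also shows essentially complete overlap and the gap opens only after injury. The evidence comes from a single retinal lesion model, so she must test whether it applies here. For each day, she should calculate 1 − (double-positive cells / L-plastin-positive cells) in wounded tissue. A value near zero would mean that the reporter misses little.

**3. How can she tell whether the extra cells are macrophages?**

She should stain adjoining sections from both days for Mpx and with H&E. Irregular cells with vacuoles and swallowed debris suggest macrophages, whereas Mpx and segmented or banded nuclei indicate neutrophils. If neutrophils are plentiful, she must subtract their density or report leukocytes overall.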